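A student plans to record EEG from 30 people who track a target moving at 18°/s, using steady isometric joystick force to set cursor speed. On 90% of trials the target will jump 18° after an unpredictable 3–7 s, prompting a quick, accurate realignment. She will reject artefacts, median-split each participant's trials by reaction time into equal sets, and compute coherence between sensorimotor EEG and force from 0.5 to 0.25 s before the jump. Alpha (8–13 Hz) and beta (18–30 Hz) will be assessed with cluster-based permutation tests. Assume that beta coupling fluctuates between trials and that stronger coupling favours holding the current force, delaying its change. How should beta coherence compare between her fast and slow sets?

The trials are sorted by what happens after the jump, but coherence is measured before it. This raises the question of whether the fast and slow sets might already differ in force or tracking error, since corticomuscular coupling depends on how strongly and steadily a person is contracting.

To overturn the prediction, those differences would have to be systematic and large enough to outweigh the assumed effect of beta coupling. The task leaves little room for that. The target always moves at 18°/s and force sets cursor speed, so keeping up requires nearly the same mean force on every trial. The jump's timing is unpredictable, which limits preparatory force changes, and ordinary tracking errors should be small beside an 18° displacement. Splitting within participants also removes differences in individual strength or skill. Small fluctuations in steadiness will remain, but steadier holding with stronger coupling is part of the proposed mechanism. Equal trial counts, meanwhile, give both coherence estimates the same sampling bias.

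Beta coherence should therefore be higher in the slow set and lower in the fast set. Trials in which the jump arrives during strong coupling will take longer to leave the current force and will tend to fall above the median reaction time. With sufficient sensitivity, the test should show a slow-greater-than-fast cluster within 18–30 Hz, most likely over sensorimotor cortex opposite the working hand. The assumption makes no corresponding prediction for alpha.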